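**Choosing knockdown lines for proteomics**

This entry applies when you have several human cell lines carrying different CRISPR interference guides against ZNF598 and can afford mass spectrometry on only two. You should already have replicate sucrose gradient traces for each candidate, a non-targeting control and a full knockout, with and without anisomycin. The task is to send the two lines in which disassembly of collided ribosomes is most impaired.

Cells lacking ZNF598 still form halfmers in anisomycin, but they move less material from polysomes into 60S and 80S. Waiting for halfmer shoulders to vanish would therefore make you discard good lines.

1. Record halfmers separately, using one boundary rule, so that they cannot dilute the ranking.
2. Quantify polysomes, 60S and 80S as proportions of total ribosomal absorbance to correct for loading. All three belong, because all three respond to ZNF598 loss.
3. Subtract each line's unstressed proportion from its stressed one. This difference, Δ, isolates the drug response.
4. Compute 100 × (Δcontrol − Δcandidate)/(Δcontrol − Δknockout) for each region, since the knockout response need not be zero.
5. Average only regions where control and knockout differ well beyond replicate scatter, because small denominators give unstable scores.
6. Send the two highest scorers with normal unstressed traces, as reduced ribosome loading can imitate inhibition.

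This score is provisional and comes from deletion in a single cell line. Verify that the regions agree, and do not read it as the percentage of protein lost.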